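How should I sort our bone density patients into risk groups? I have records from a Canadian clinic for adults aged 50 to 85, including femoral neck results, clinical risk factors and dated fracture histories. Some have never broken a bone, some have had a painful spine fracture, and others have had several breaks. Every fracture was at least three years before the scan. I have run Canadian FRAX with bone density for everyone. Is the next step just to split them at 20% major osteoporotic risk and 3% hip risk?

Go back to the fracture histories first. FRAX reduces them to yes or no, so it underestimates risk after a clinical vertebral fracture or repeated fractures, even when these are over two years old and bone density is included.

Count each person's distinct, clinically diagnosed low-trauma fractures, leaving out the skull, neck, hands, ankles and feet. Check that anyone with at least one was entered as "yes". Then rescale the output.

- With two or more fractures, multiply major osteoporotic probability by 1.3 and hip probability by 1.7. Spine involvement adds no further factor.
- With a single clinical vertebral fracture, multiply only the major osteoporotic probability by 1.3.
- Leave everyone else unchanged, including those with a lone hip fracture.

Now apply your cutoffs. Someone with old wrist and humerus fractures who scores 17% and 2.2% moves to 22.1% and 3.7%, crossing both.

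These factors have only internal validation, mostly in women, and the hip factor is imprecise, so report the unadjusted grouping too.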